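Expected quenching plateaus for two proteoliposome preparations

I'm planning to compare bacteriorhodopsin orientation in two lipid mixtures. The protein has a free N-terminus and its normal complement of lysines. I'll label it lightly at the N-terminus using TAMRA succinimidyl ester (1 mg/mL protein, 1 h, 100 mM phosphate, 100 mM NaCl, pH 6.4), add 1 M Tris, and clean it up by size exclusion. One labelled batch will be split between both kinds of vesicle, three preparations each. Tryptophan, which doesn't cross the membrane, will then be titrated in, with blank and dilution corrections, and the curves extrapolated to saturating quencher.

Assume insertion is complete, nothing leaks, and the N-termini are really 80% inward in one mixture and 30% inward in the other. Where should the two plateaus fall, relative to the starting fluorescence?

The plateaus should fall at about 80% of starting fluorescence for the 80%-inward mixture and about 30% for the 30%-inward mixture. Tryptophan reaches only the outward-facing dye, so extrapolating to saturation removes roughly 20% and 70% of the signal, leaving the protected inward share.

This depends on the dye being mostly at the N-terminus, and succinimidyl esters can also react with lysines. Most of bacteriorhodopsin's lysines lie on the opposite face, so heavy labelling there would blur the comparison. Your pH works strongly against that, because only unprotonated amines react. With typical pKa values near 8 for the N-terminus and 10.5 for lysine, a few percent of N-termini are reactive at pH 6.4, against roughly 0.01% of each lysine. Even allowing for six free lysines and their greater intrinsic reactivity, light labelling should favour the N-terminus by a good margin.

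As a rough illustration, if a tenth of the dye did end up on the opposite face, the plateaus would be 74% and 34%. That is a shift of a few points within a very large difference. Both mixtures also receive the same labelled batch, so they cannot differ through labelling.

You should therefore see a shallow curve levelling off near 0.8 and a much deeper one heading towards 0.3, about 50 percentage points apart.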